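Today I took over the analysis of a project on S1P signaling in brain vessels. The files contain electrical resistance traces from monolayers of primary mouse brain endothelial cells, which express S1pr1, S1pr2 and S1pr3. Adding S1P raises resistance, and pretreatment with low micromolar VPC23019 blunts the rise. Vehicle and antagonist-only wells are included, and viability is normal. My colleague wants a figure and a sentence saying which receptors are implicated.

Traces like these arise because endothelial cells impede current as their junctions tighten. S1P promotes that tightening through surface receptors, and an antagonist occupying the relevant receptors reduces the response. Naming those receptors therefore depends on knowing what the drug blocks in this system.

I would question the label if someone had added the compound to zebrafish embryo water. There, 50 µM VPC23019 appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, and I would first test which fish receptors' overexpression phenotypes it rescued. But these are mouse cells, exposed directly to an ordinary culture concentration. The mammalian designation as an S1PR1 and S1PR3 antagonist applies, so I have no reason to set up embryo injections.

I will normalize each trace to its baseline, account for the antagonist-only response, and compare the S1P-induced rise with and without drug across independent cultures. The figure will show the traces and peak changes. My sentence will say that the response is sensitive to VPC23019, consistent with signaling through S1PR1, S1PR3 or both.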